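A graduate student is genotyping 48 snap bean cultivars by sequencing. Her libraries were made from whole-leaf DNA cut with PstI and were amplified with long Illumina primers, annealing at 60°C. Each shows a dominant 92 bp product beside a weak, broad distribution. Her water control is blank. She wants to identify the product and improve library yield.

1. What would a quick verdict of primer dimer miss?

It would overlook the probable template, mitochondrial DNA, which these primers apparently bind partially. Length cannot reveal origin.

2. How can she check?

She can compare total, mitochondrial, chloroplast, nuclear and lambda DNA with water. Only the first two should yield the product.

3. What suppresses it?

She should lyse organelles in buffered 0.5% Triton X-100, spin for 10 minutes at 200 g and extract the nuclear pellet. Two-step PCR at 95°C and 72°C then discourages partial matches. She should judge success before size selection.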